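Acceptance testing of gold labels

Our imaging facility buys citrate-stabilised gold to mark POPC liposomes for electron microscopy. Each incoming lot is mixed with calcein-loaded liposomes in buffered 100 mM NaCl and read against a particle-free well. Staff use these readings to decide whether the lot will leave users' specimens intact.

1. Before rejecting a lot, retest it with osmotically equivalent sucrose in place of NaCl. Ordinary citrate-stabilised gold can cause leakage in saline while attaching to and curving sealed membranes at low salt.
2. Hold the liposomes, dose, buffer and pH fixed, so that only the osmolyte differs.
3. Include wells with and without gold in both media, since a quiet salt-only well cannot uncover a combined effect.
4. Record a separate verdict for each medium, because passing in sucrose does not clear a label for saline specimens.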